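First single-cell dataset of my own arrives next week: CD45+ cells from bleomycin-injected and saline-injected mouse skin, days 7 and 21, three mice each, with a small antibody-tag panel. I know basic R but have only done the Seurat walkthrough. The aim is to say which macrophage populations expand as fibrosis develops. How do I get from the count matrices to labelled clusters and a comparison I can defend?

Stay with Seurat, cluster all samples together, and make the mouse your unit of comparison. Label every cell with mouse, treatment, day and batch, demultiplexing first if you used hashtags.

Inspect quality per sample, starting with more than 200 genes and under 10% mitochondrial reads, and run scDblFinder per capture lane. Log-normalise RNA, CLR-normalise the antibody tags, and cluster on about 30 RNA principal components at resolution 0.5. Add Harmony only if technical batches separate.

Label broad lineages using markers and tags, then recluster monocytes and macrophages. Don't select these on Cd68 or F4/80 alone, since Ly6G+ cells can carry both in infected skin, and possibly after bleomycin. Check S100a8, Csf3r and your Ly6G tag, if included, as Ly6g RNA is poorly detected. Look for monocytes (Ly6c2, Ccr2, Plac8), resident macrophages (Folr2, Lyve1, Cd163), MHC-II-high cells (H2-Aa, Cd74) and injury-associated cells (Spp1, Trem2, Gpnmb). Check that each cluster appears in several mice, and fix labels before testing.

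Test per-mouse proportions with propeller, comparing bleomycin with saline at each day. A treatment-by-day interaction tests whether expansion changes over time. For expression changes, sum counts per mouse and population and use edgeR. Plot every mouse, report effect sizes and false discovery rates, and check that conclusions survive a different clustering resolution.

Three mice per group will reveal only large shifts, and proportions can rise because other cells decline, so confirm your main result with absolute flow counts or tissue staining. This week, check that each mouse is separately identifiable, since untagged pooling removes your replication.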